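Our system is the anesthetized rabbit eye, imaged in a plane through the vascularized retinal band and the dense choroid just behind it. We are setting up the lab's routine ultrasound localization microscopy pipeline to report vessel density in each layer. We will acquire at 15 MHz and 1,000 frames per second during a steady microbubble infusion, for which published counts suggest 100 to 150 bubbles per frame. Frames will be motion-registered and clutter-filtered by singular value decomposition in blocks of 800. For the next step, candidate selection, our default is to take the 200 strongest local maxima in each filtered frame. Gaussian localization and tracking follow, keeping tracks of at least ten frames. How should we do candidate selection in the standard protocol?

Keeping a fixed number of the strongest maxima works when bubbles are sparse, each produces about one peak, and their brightness is comparable across the field. Under those conditions, 200 places for 100 to 150 bubbles leaves reasonable headroom. The surplus is mostly noise, which seldom links into ten-frame tracks.

The choroid puts those conditions in doubt. It carries far more blood than the retina, so its bubbles are likely to overlap and form a bright, fluctuating speckle band. Registration and singular value decomposition suppress tissue, but this signal comes from flow and will largely survive. What competes for the 200 places is then the number of bright maxima, which an expected bubble count does not bound. At 15 MHz the wavelength is about 0.1 mm. For illustration, a band 15 mm long with peaks every 0.2 mm in two or three rows would supply 150 to 225 maxima by itself.

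The choroid could therefore take most of the list, displacing single retinal bubbles that are well above noise but dimmer than the overlapping echoes. Tracking cannot recover discarded candidates, and intermittent selection would break retinal tracks into pieces that fail the ten-frame rule. Retinal density would read low and would vary with choroidal brightness, undermining the layer comparison. Longer acquisition would retain the same bias.

Raising the cap would ease the competition, but the effective retinal threshold would still depend on the choroid. A fixed quota for each layer would remove that dependence while making the reported densities partly a product of the quotas. A threshold based on each layer's own background avoids both problems, although it cannot separate bubbles that truly overlap.

The protocol should replace the frame-wide top 200 with separate selection in retina and choroid. Outline the layers on the registered images, accept every local maximum above a fixed multiple of that layer's background level, and localize and track as planned. During set-up, repeat one acquisition at a lower infusion rate and compare densities at matched cumulative bubble dose. If choroidal density shifts appreciably, treat it as limited by overlap and do not report it as resolved vessel density.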